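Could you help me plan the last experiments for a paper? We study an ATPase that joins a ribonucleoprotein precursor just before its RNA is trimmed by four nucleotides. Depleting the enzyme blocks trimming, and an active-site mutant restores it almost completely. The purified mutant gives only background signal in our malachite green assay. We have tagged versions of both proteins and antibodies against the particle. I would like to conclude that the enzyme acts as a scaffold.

The usual approach is to pair a negative ATPase assay with a rescue and declare catalysis dispensable. But a routine phosphate assay relies on repeated turnover. A mutant that splits one ATP and keeps the products can read as background, yet rescue fully if each particle needs one event.

1. Work out the signal that one phosphate per enzyme would give in your assay. It may be below detection, and phosphate that stays attached to protein will not register.

2. Collect particles stalled before trimming, for example by depleting a late assembly component, and test adding that component back. Avoid using the mutant as bait, since it may bring down mostly finished particles.

3. With each protein, incubate particles for an hour in buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. Shorten the RNA by oligonucleotide-directed RNase H digestion so that a denaturing gel resolves the four nucleotides. Compare mature/(mature + precursor) with the buffer value.

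4. Judge the need for hydrolysis from the analogue. If AMP-PNP stimulates trimming, binding probably suffices. If it fails, the question stays open, because it may mimic ATP poorly.

5. Find out what the mutant holds on the particle. This is the direct test of whether it is inactive. Run a single-turnover reaction with alpha-labelled ATP, denature the sample to free bound nucleotide, and separate ADP from ATP by thin-layer chromatography. Include particles lacking the enzyme as background. If you obtain a structure, compare the fit of ATP with that of ADP plus a phosphorylated residue.

6. Re-isolate the particles and blot for the enzyme, normalising to a core protein. Mutant accumulating on trimmed particles points to a release defect.

For now, write that the mutant supports trimming and that repeated ATP turnover appears unnecessary. Both ATP binding and a single cleavage remain possible requirements.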